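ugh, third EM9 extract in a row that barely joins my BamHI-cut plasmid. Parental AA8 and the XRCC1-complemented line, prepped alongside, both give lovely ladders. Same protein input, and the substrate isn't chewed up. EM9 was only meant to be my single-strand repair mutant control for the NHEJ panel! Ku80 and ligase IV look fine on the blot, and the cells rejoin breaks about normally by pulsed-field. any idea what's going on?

My bet is that your assay is mostly reporting ligase III, which can dominate plasmid joining in whole-cell extracts even with ligases I and IV present. XRCC1 stabilizes ligase III alpha, so EM9 has several-fold less of it, and complementation restores it. Cohesive BamHI ends can anneal and be sealed as two nicks without Ku or ligase IV. That fits your normal pulsed-field result, which mainly reflects classical NHEJ. Ligase III doesn't dominate in every lab's extracts and conditions, though, so check it in yours.

- Blot all three extracts for ligase III. I'd expect it to be low only in EM9, but a band doesn't guarantee activity, so also add back purified protein (start at about 5 ng per 20 µl reaction, with an enzyme-only control). That should restore joining.
- The quickest functional test is AA8 extract with 1 to 10 µM NU7441, alongside any Ku or XRCC4 mutants in your panel. If the ladders persist, you aren't measuring classical NHEJ.
- Poor EM9 extracts are much less likely after three parallel preps, but mixing one 1:1 with AA8 will reveal an inhibitor.

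To favour classical NHEJ, try Baumann and West style whole-cell extracts with about 0.5 mM magnesium, 1 mM ATP and no PEG, since crowding promotes Ku-independent joining. Titrate the extract and look for conditions where joining needs Ku and XRCC4, at which point EM9 should resemble AA8. Hamster extracts have little DNA-PK, so trust the mutants over the inhibitor.

Hold off interpreting the rest of the panel until then. If you can't get Ku dependence, switch to a transfected linear reporter and sequence the junctions.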